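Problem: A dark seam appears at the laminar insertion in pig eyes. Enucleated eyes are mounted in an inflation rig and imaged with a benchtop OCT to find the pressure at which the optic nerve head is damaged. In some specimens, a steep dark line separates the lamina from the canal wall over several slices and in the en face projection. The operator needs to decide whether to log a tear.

**Possible cause:** Besides tearing, consider scleral birefringence. A single-channel OCT is blind to light polarized orthogonally to its reference, and collagen can turn the returning light toward that state. The resulting seam needs no overlying obstruction and withstands averaging. Seeing it in many slices or en face does not establish damage.

**Action:** Determine whether the seam remains once polarization no longer affects brightness.

1. Look in the system specifications for polarization-diversity detection. The type of light source does not tell you. If it is absent, move the rig to a system that has it and acquire a dense volume at the same pressure.
2. Equalize the reference powers of the two orthogonal channels and save their complex signals, E1 and E2. Compute image A as |E1 + E2|², which reproduces conventional behavior, and image B as |E1|² + |E2|², which is polarization-independent.
3. Where shadows obscure the insertion, turn both into attenuation maps with μ = ln(1 + I/S)/(2Δ), taking I as the pixel's linear intensity, S as the total intensity beneath it, and Δ as the axial pixel spacing. This step alone leaves birefringence artifacts in place.
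4. Identify the original seam in A before opening B, so that a positioning error cannot pass for a disappearance.
5. Switch to B without changing slices. Log a seam that fills as an artifact. Log one that persists, with shadowing excluded, as evidence of a tear. Verify this on en face projections of A and B.

**If no suitable system is available:** Record the instrument and the finding "suspected tear, birefringence artifact not excluded." Keep border seams apart from central holes, and recalculate damage pressures with some seams treated as intact. A seam that changes when you tilt the specimen is doubtful, but tilting is not a validated test, and a steady seam can still be false.

**Limits:** The evidence is sparse and comes from human eyes. Establish how often this occurs in your preparation by comparing A and B in your own specimens.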